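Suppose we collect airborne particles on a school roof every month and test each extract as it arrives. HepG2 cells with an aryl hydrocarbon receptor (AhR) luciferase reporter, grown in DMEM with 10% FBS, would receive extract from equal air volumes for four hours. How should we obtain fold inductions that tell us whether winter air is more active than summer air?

Let B be the vehicle signal and S the extra light due to an extract. Then:

Fold induction = (B + S)/B = 1 + S/B.

A change in B can therefore pass for a change in the air.

Now consider B in medium. For at least one such HepG2 line, taking the PBS signal as 1, serum-free DMEM gives around 200–300, even when always stored dark. With 10% FBS removing a fraction f:

B ≈ 250(1 − f).

Since f wanders unpredictably from a third to nearly one, B may be about 170 or a small fraction of that. Even with S constant, monthly ratios could differ widely. Extra replicate wells cannot remove a shift shared by the whole run.

It follows that we should reduce B itself. Exposing cells in calcium- and magnesium-free PBS or pure adult human serum does so and preserves induction. However, S also depends on the fluid, enough to reverse sample rankings.

We will therefore expose every extract for four hours in both fluids, with matched vehicles, and accept a seasonal order when both agree with CYP1A1 mRNA.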